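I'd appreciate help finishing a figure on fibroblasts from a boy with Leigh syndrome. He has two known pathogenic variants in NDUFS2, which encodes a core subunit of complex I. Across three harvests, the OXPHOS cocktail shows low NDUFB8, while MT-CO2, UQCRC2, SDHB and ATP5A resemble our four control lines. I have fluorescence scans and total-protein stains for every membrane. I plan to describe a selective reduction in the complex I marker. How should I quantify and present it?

A cocktail band reports one subunit, which usually tracks its complex because unassembled subunits tend to be degraded. That link can fail for MT-CO2 when the mitoribosome is defective, leaving a normal band despite complex IV deficiency. Your patient's variants affect a structural component of complex I, with no role in mitochondrial translation. Low NDUFB8 beside normal MT-CO2 is the expected result, so the usual reading applies and you can finish with the data you have.

1. Inspect the original scans. Confirm that no band is saturated, that transfer was even and that the amount loaded lies within the linear range of detection.

2. Measure all five bands in each lane, using the same method of local background subtraction throughout. Take care to draw separate boxes around NDUFB8 and MT-CO2, which run fairly close together.

3. Divide each band's intensity by the total-protein signal for its lane. This corrects for differences in loading and transfer.

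4. For each marker, divide the normalized value by the mean of the controls on the same membrane. Do this for the individual control lines too, so that readers can see the normal spread.

5. Calculate NDUFB8/SDHB as well. A low ratio shows that the loss is not simply due to lower mitochondrial content.

6. Plot each harvest as a point against the control range, next to a representative blot and its protein stain. State that the three harvests are repeat cultures from one patient, and call a marker reduced if it consistently lies below that range.

If the numbers agree with what you see, the legend can read: "NDUFB8 was selectively reduced in patient fibroblasts, with preserved markers of complexes II to V, consistent with an isolated complex I defect due to NDUFS2 variants." That wording describes protein abundance in the cells you tested and fits the established diagnosis.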